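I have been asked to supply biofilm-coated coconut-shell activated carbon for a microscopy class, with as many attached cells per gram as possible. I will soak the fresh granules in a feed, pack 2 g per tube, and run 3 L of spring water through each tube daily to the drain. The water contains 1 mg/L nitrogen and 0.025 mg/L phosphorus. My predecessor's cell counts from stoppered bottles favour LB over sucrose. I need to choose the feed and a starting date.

Those bottles held one small helping of minerals, whereas my tubes keep receiving more. I should calculate supply as concentration × flow × time ÷ dry mass. Eight days gives 12 mg nitrogen and 0.3 mg phosphorus per gram, covering the roughly 1.2 and 0.26 mg needed for 24 mg sucrose. I will therefore load that much sucrose per gram. It stays adsorbed and can yield several times more biofilm than LB. The peak is temporary, so I will start about eight days before class, checking one LB tube alongside because waters differ.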